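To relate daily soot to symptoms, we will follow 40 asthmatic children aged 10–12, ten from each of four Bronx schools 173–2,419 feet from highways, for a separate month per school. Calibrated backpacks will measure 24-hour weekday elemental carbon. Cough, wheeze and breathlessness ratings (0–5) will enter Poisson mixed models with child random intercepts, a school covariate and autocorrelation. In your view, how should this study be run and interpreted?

A panel study compares each child's symptoms on higher-soot and lower-soot days. Forty children followed for about 20 weekdays provide up to roughly 800 child-days. Random intercepts accommodate differences in baseline severity, the school term absorbs average differences between sites and their study months, and autocorrelation accounts for symptoms lingering across days.

Could a few unusual children or one school produce the pooled association? Simply being sicker or nearer a highway would do little, since those stable differences are largely absorbed. Their symptoms would have to rise and fall with their own daily soot, which is the relationship under study. Some children may respond more strongly, but that mainly affects how widely the average applies.

Run the study as designed, centering exposure on each child's mean, adjusting for weather and colds, and using routine overdispersion and influence diagnostics. Report symptom score ratios with confidence intervals per increment of elemental carbon. A positive result would mean that these children had, on average, worse symptoms on days when they breathed more soot.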